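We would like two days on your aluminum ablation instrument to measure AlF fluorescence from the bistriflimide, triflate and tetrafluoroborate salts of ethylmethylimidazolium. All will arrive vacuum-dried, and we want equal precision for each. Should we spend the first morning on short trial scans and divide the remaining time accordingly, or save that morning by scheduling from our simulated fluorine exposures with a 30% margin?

The second schedule extends one compound's response factor to chemically different ones. Whatever is special about the reference then gets built into every estimate. RNA editing has a similar trap: a guide placed beside its target suits one editor, but can fail with a related editor that needs the target covered.

Your simulations would effectively assign bistriflimide's chemistry to all three liquids. From their known yields, you would overspend on tetrafluoroborate and leave with poor triflate data.

Please take the trial scans, because the anion's effect dwarfs your margin. Triflate has 0.87 of bistriflimide's exposure but gives about 0.07 of its signal, probably owing to side reactions or AlF loss. Tetrafluoroborate, at 0.34, gives about 1.2. We will measure each against bistriflimide near 42 J/cm² and allocate time from those ratios. Provisionally reserve 14 times the reference duration for triflate, rising to 200 times if background dominates the noise.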